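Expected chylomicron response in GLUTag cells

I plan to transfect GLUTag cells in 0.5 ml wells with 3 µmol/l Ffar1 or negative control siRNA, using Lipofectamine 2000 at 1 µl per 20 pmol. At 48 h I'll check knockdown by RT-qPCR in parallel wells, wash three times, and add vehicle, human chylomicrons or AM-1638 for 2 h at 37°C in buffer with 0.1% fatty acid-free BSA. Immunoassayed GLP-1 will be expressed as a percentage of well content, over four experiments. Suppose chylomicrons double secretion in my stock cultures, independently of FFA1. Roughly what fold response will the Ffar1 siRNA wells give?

If chylomicrons act independently of FFA1, knocking it down should leave the twofold response intact, provided the transfected cells still behave like the stock cultures. So I need to check what the transfection does to them.

A concentration of 3 µmol/l in 0.5 ml is 1,500 pmol of siRNA per well. At 1 µl per 20 pmol, that requires 75 µl of Lipofectamine 2000, or 15% of the well volume. A well this size normally receives about 1 to 2 µl. The ratio is ordinary, but scaling it to this much siRNA gives roughly fifty times the usual dose of a membrane-disrupting cationic lipid. I would expect extensive death and detachment by 48 hours, with the three washes removing many of the remaining cells.

I also wonder about off-target effects of the Ffar1 sequence, which are plausible at this concentration. They are likely to be secondary, however, because the lipid injury will hit the negative control wells just as hard. Expressing GLP-1 as a percentage of content corrects for fewer healthy cells, but it cannot correct for leaky cells with high basal release, or for contents near the assay floor. Even a fall in Ffar1 mRNA would not show that the survivors can secrete normally.

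As written, I expect the Ffar1 siRNA wells to give a badly blunted, erratic response, probably near onefold, if enough cells remain to measure it. The negative control wells should fail similarly, including their response to AM-1638, so the result would say nothing about FFA1. I would use roughly 20 to 50 nmol/l siRNA with 1 to 1.5 µl of lipid, and compare viability, GLP-1 content and secretion with untransfected wells. Under those conditions, I would expect about twofold with either siRNA, with a selectively reduced AM-1638 response confirming functional knockdown.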